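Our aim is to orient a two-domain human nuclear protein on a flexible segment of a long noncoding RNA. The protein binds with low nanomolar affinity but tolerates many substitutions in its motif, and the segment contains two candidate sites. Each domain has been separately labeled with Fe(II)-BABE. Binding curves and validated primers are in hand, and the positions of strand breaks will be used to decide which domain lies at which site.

Binding reactions will include 9% (v/v) splicing-competent nuclear extract, with conjugate at 0.9 or 1.2 µM against 0.1 µM RNA. We will also add 1 mM ATP and 20 mM creatine phosphate, though neither is known to be essential. Using only purified material would spare radicals, but both domains could then cut from incidental sites along the segment and blur the orientation. Nuclear proteins probably mask such sites.

For each band, we will calculate R as its intensity with conjugate divided by its intensity with mock-conjugated cysteine-free protein in the same mixture, after normalizing both lanes to invariant background bands. An R of at least 2 will count as strong. Values of 1.2–2 will count as weak and be retained only if they recur.

The case for extract is qualitative and comes from a single pre-mRNA system. We will therefore run a conjugate titration in its presence and absence, and select the condition with the largest consistent R values. A domain will be assigned to a site only if mutating that site or the domain's binding surface abolishes the cuts.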